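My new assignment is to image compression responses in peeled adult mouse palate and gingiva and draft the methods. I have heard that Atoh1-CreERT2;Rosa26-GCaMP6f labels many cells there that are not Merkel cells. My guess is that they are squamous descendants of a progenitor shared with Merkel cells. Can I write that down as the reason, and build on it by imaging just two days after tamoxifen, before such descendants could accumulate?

I can state the effect, but the ancestry remains a guess. Most of this label lies outside Merkel cells, and those patches often brighten under compression. A shared progenitor is plausible, yet leaky recombination could produce the same picture, and a shorter wait is an unproven remedy.

I will therefore record from VGLUT3-Cre;Rosa26-GCaMP6f mice, confirm that roughly 90% of each population I use stains for keratin 8, and measure separate cell bodies, taking only clustered ones from gingiva. My methods will give poor specificity as the reason for switching.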